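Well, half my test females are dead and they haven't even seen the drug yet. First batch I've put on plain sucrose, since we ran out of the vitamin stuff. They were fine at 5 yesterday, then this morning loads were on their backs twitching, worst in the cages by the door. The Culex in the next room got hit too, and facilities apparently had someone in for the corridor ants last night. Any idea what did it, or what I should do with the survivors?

The ant treatment is almost certainly responsible, probably pyrethroid drift. Plain sucrose wouldn't cause twitching, worse losses by the door or sick Culex next door.

1. Move survivors into clean cages with fresh sugar, away from that corridor's air. Exclude the whole batch from testing, since even those that recover could bias results.
2. Protect eggs and larvae in clean, covered trays. Rebuild from these, breeding from exposed adults only if necessary.
3. Ask facilities what they applied and where, and arrange advance notice and baits only.
4. Discard exposed netting, cups and cotton, wash surfaces with detergent, and ventilate outdoors.
5. Before moving back, leave unexposed mosquitoes by the door for 48 hours, with controls elsewhere. If they're knocked down, clean again and check the air filters.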